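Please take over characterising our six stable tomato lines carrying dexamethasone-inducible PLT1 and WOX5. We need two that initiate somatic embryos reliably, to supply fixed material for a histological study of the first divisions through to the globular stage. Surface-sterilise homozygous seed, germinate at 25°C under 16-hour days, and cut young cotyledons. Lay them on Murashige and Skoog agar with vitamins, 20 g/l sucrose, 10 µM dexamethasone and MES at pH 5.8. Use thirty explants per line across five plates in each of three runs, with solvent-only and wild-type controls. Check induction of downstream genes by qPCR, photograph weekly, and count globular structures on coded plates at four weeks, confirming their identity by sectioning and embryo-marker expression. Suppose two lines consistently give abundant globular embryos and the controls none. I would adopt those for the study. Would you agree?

A count of globular structures responds to shape, and cut tomato cotyledons can produce rounded callus nodules, shoot initials and root primordia as well as embryos. Roots are the most relevant mimic because PLT1 and WOX5 promote root stem cell identity. Lines making no embryos at all could therefore still show dexamethasone-dependent bumps and induction of downstream genes.

The plan does not rely on those observations alone. Sectioning can distinguish an organised globular body with its own protoderm from disordered callus or a root primordium connected to the explant's vascular tissue. Embryo-marker expression supplies a separate test of identity. Some markers are shared with meristems, but agreement between anatomy and expression makes widespread misidentification unlikely.

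Wounding, the medium or the steroid might also provoke growth independently of the transgenes. The medium contains no added auxin or cytokinin, however, and the negative wild-type and solvent controls argue against both background embryogenesis and consequential leakiness. Consistent responses in two lines across three runs also make an insertion-site peculiarity or unstable silencing less likely.

Continuous induction could prevent embryos from maturing or germinating, which would matter if the aim were to regenerate plants. This study ends at the globular stage and uses fixed tissue, so a later arrest would not compromise the supply, and a withdrawal or conversion test is unnecessary. Likewise, a four-week count does not capture the first divisions, but its purpose is to select productive lines. Abundant confirmed embryos imply that earlier stages occurred, and the weekly photographs will indicate roughly when to fix material for them.

Adopting the two lines as planned is justified. The remaining risk of selecting lines that make only embryo-like growths appears small, because identity is checked directly and performance is measured at the stage the study needs. On the stated results, confidence is high that they will provide suitable material for histology of early induced somatic embryogenesis.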